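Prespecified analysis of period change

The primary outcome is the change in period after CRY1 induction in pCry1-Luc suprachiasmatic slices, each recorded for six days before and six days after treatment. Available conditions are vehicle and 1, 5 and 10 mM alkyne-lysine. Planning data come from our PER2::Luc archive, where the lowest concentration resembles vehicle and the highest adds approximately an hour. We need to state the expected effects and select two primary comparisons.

A forecast copied from the archive would probably understate the lengthening and wrongly dismiss 1 mM. The archived tissue carries luciferase fused to CRY1's partner PER2, and appears less responsive than pCry1-Luc tissue with unmodified PER2.

We will therefore raise each dose's forecast by 0.7–1 h, predicting 0.7–1 h at 1 mM and 1.7–2 h at 10 mM. Both will be tested against vehicle, with power based on a conservative 0.6 h. Because this offset is not well established, a preliminary run of both lines sharing one virus batch will update it.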